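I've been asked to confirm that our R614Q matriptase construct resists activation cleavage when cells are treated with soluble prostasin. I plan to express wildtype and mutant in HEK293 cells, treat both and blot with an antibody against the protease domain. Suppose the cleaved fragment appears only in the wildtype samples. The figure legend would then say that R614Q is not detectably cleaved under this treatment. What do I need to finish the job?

The fragment arises when matriptase is cut at its activation site and the protease domain separates from the rest of the molecule on a reducing gel. Its presence therefore reports cleavage directly, which is the event I've been asked about.

I would be wary of soluble prostasin if the job were to decide whether R614Q can function. In HEK293 PAR-2 reporter assays, that treatment leaves the mutant silent even though it signals with coexpressed active, membrane-anchored prostasin and HAI-1. For a claim about activity, I would need that cotransfection. But my legend concerns only resistance to cleavage under a stated treatment, and it holds whether the zymogen is active or not. The ordinary blot is the right experiment.

1. I'll transfect wildtype and R614Q in parallel, with empty vector to identify nonspecific bands.
2. I'll give each construct either soluble prostasin or buffer, keeping the preparation, amount and exposure the same for both.
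3. I'll harvest the samples together, load equal amounts under reducing conditions and probe for the protease domain and a loading control.
4. I'll check that treatment produces or strengthens the fragment in wildtype, which shows that the conditions bring about cleavage of a susceptible protein.
5. I'll check that uncleaved R614Q is clearly present at a comparable level, so that poor expression cannot explain the missing fragment.
6. I'll compare the fragment position across lanes on the same membrane and at the same exposure.

If those checks pass and only wildtype yields the fragment, the question is answered without any prostasin cotransfection. I'll write that R614Q shows no detectable activation cleavage after soluble prostasin treatment and send off the figure.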